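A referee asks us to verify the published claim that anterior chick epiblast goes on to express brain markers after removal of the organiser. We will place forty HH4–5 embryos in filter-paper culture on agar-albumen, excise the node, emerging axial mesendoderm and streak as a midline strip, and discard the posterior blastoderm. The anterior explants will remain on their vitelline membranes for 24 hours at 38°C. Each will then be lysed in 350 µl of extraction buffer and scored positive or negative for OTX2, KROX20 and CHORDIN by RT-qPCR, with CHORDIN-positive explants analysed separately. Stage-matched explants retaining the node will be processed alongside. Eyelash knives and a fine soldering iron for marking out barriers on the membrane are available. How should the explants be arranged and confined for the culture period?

Confinement would be worthwhile if movement of the tissue could change its identity, mix samples or spoil the readout. The most serious possibility is contact with a source of organiser signals. Here, however, the node, axial mesendoderm and streak are removed and the posterior blastoderm is discarded. With each explant left on its own membrane, there is no neighbouring tissue to meet or fuse with, so a barrier would have nothing to keep apart.

The cut edges beside the midline could heal together, and organiser properties can regenerate after node ablation. Removing the streak and posterior tissue reduces that risk, and CHORDIN-positive explants are already analysed separately. That screen cannot exclude transient expression earlier in culture, but a fence around the explant would not exclude it either.

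The outer edge will probably continue to spread over the membrane, while the cut edges may retract or curl. Such distortion would matter if expression domains were to be mapped by in situ hybridisation. These explants will be lysed whole and scored positive or negative, so their shape is largely irrelevant. Spreading could add extraembryonic RNA, but modest dilution is unlikely to abolish an RT-qPCR signal, and the node-retaining controls will show whether the markers are detectable under the same conditions. Nor is there a reason to expect tissue to be lost, since it stays attached to its natural substrate within the filter-paper frame for only 24 hours.

Soldered barriers would therefore offer no clear benefit, while adding handling time and a risk of puncturing the membrane or heating the tissue. They would also alter the normal spreading and tension of the explant in an experiment meant to test the removal of the organiser alone.

With good confidence, the explants should be cultured unconfined, one per membrane and dish, lying flat and ventral side up in the usual humidified chamber, with the node-retaining controls arranged identically. The soldering iron is not needed.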